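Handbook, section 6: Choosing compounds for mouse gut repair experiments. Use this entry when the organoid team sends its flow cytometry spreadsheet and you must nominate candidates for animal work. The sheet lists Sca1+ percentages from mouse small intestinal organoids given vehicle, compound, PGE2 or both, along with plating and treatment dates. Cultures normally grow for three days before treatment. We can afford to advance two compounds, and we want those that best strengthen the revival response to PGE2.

The usual approach ranks every run whose PGE2 control passed, which can eliminate real enhancers. Spontaneous YAP activity fades after roughly 72 hours. PGE2 still works afterward, but compounds that only sustain YAP may not.

1. Mark Day 3 negatives as unresolved, because you cannot tell which needed that activity.
2. Retest with compound on Day 1, PGE2 on Day 2 and harvest on Day 3, so that exposure overlaps active YAP.
3. Rank on (both − PGE2) − (compound − vehicle) across biological replicates, using age-matched wells to subtract the passaging background.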